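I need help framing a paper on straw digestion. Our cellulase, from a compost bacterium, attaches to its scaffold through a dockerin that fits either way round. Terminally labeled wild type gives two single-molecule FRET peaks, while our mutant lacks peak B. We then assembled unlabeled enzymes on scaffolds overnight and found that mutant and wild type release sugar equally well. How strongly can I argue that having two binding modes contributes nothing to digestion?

You cannot argue that yet, because both digestion samples may have contained both modes. The evidence for losing B comes from protein carrying a dye as well as the mutation. Even a terminal dye can penalize B enough to make a weak mutation look complete, while wild type keeps both peaks. B could still be the majority in your digestion tubes.

Settle this before writing.

1. Model the labels in each mode, and identify sites away from both interfaces and the mutation.
2. Set up dye-free single-molecule pulling with site-specific tethers, provided the modes differ mechanically. Accept only curves in which a known marker domain on each partner unfolds.
3. Assign modes using the entire curve, as unfolding of a stabilizing domain can make a strong complex rupture at low force. Confirm that proportions are independent of speed and move oppositely with opposing mutations.
4. See whether wild type shows less B by FRET than by pulling. That would warn of an exaggerated knockout.
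5. Run the essential comparison by pulling on your mutant with and without labels. Add both wild-type preparations if you can, but do not infer the mutant's response from theirs, since the two effects need not add.
6. Express each B fraction f as odds, f/(1−f). The labeled-to-unlabeled odds ratio gives the dye's effect, and the unlabeled mutant-to-wild-type ratio gives the mutation's.
7. Report the unlabeled fraction beside the sugar yields. Moving the dye offers another check. Also vary contact time, because brief encounters may not represent scaffolds assembled overnight.

If B is nearly absent without dyes, you can say that removing it had no detectable effect under your digestion conditions. If much of it remains, your experiment has not tested the need for two modes. You would need a more effective mutant, verified without labels, before repeating the digestion.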